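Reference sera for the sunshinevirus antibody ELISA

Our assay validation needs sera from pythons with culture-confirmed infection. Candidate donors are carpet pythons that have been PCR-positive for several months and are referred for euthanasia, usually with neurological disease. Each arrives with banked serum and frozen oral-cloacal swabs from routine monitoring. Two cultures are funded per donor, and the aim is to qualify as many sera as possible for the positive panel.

1. Culture the donor's highest-load swab first, comparing qPCR results across all dates, because shedding persists but varies.
2. Vortex, clarify and filter its fluid (0.45 µm) beforehand, and use antibacterial and antifungal medium to prevent overgrowth.
3. Spend the remaining culture on pooled, homogenised and clarified liver and kidney, since these often yield virus.
4. Reserve brain for histology. Despite its lesions, it cultures poorly at this stage, and relying on it would exclude infected donors.
5. Admit sera once supernatant qPCR confirms growth. Mark failures as unresolved, because culture can miss infection.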